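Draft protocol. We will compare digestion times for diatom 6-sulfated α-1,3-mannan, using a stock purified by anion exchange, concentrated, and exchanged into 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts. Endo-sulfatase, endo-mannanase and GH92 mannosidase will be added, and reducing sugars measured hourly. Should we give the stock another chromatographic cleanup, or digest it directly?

Comments. The salt may look high, but this is the enzymes' normal working buffer.

Concentrated biological material can carry inhibitors into a reaction, as when sheep nasal DNA tests negative by PCR until diluted. Merely concentrated and desalted diatom medium can likewise stop these enzymes, possibly through other sulfated glycans, making negatives inconclusive. That requires the unfractionated exudate to reach the digest. Your stock has already undergone the anion exchange that allows digestion, so use it directly.

1. Add each enzyme at 0.01–0.1 mg/mL, and prepare a heat-inactivated control.
2. Sample hourly, measure reducing sugars with PAHBAH, and subtract the control.
3. Keep this readout, because the product is mostly mannose-6-sulfate. Measuring free mannose instead would require a second, exo-acting sulfatase.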